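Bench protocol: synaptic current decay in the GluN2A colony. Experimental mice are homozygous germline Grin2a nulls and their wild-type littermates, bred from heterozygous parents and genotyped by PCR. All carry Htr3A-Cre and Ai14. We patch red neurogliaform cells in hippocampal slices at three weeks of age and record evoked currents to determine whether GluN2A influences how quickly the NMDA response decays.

Sorting cells by residual current matters when Cre has to remove a floxed gene in each neuron. Htr3A-Cre with floxed Grin1, for example, eliminates synaptic NMDA current in only about a quarter of labeled neurogliaform cells. In this colony the null allele is inherited by every cell, and Cre supplies only the color. Use the ordinary comparison between genotypes.

1. Confirm each animal's genotype and have someone code the samples, so that recording and analysis stay blind.
2. Select red cells by the same anatomical and physiological criteria throughout, because the driver labels several interneuron types.
3. Block GABA and AMPA receptors and record evoked responses at +50 mV to isolate NMDA current. Check a subset with AP5.
4. Hold temperature constant and monitor series resistance, since both affect measured kinetics.
5. Fit the averaged decay in every cell that passes quality checks. Remaining NMDA current is expected from other GluN2 subunits and is no reason for exclusion.
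6. Compare nulls with wild types, nesting cells within animals because cells from one mouse are not independent.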